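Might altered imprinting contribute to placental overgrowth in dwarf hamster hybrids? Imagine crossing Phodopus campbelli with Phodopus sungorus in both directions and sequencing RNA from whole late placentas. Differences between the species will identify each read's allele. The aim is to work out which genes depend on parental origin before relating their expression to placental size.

Each gene's reads come from fetal cells plus a share, m, from maternal cells. Let one species' allele fraction in fetal RNA be p when maternally inherited and q when paternally inherited.

1. The mother supplies only her species' allele, so the observed fractions are (1 − m)p + m and (1 − m)q.
2. Their difference, running from −1 to 1, is B = (1 − m)(p − q) + m. An unimprinted gene therefore scores m despite reciprocal crossing.
3. For small contributions, m is approximately c × r, so subtract that product. Obtain the contaminating fraction c from genes expected to be 1:1, and r from the gene's genotype-matched maternal-to-fetal expression ratio.
4. Handle the X separately, since paternal X silencing also produces maternal bias. For autosomes, a mouse recipe demands absolute corrected bias of at least 0.4 with Bonferroni-adjusted P < 0.01 in at least two of three cross types, and r no greater than 3. New maternal calls must also lack blood enrichment and top 0.7 at the highest c. With one hamster pairing, this is only an untested starting point.
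5. Passing cannot prove that p exceeds q, because any underestimate of m also leaves a positive remainder. In late mouse placenta, strong maternal remainders do occur in genes expressed by maternal cells near invasive trophoblast. Those cells are the suspected source, though some genes may be imprinted.
6. Check for that pattern in hamsters. Compare the parental balance of new and validated calls, and seek stage-matched spatial or single-cell data. Balance plus absence from maternal cells supports ordinary validation. Nearly uniform maternal calls, maternal interface expression or missing cell data leave candidates unresolved.

The decisive quantity is thus p − q in fetal RNA, which purified trophoblast might let you measure. Until it is confirmed, report new maternal autosomal candidates separately as unresolved and run the overgrowth analysis without them.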